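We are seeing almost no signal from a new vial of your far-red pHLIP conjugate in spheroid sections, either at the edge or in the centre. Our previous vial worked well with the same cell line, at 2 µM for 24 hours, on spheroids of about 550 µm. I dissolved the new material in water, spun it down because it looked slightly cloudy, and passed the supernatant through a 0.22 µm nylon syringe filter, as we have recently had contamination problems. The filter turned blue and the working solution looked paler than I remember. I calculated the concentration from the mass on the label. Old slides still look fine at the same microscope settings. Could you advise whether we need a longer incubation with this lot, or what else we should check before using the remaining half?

A longer incubation is unlikely to help, as most of the conjugate was probably lost before reaching your spheroids. The cloudiness suggests undissolved peptide that was spun out, and the blue filter shows that the nylon captured more.

To confirm, measure the filtered solution's absorbance at the dye's peak and calculate the concentration from its extinction coefficient. If you kept the pellet, it may be recoverable in DMSO.

Dissolve the remaining half, if dry, in sterile DMSO at 0.5 to 1 mM. Check the concentration by absorbance, then dilute into medium with prompt mixing, keeping DMSO below 0.5%. Use low-binding tubes and filter only the medium, before adding peptide.

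Test a few spheroids at 2 µM for 24 hours. If it stays cloudy or signal remains weak, please send us the lot number and absorbance reading.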